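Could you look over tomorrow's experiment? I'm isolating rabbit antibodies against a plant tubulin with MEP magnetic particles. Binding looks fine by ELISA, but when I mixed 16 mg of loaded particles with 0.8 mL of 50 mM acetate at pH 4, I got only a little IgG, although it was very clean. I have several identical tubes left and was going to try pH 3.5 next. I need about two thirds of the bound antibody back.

Release from concentrated MEP particles can depend more on acetate strength than on extra acidity. At your 20 mg/mL, 50 mM may leave over four fifths behind, while 0.5 M should leave nearer one quarter. Stay at pH 4 and give four tubes ten minutes of mixing in 0.05, 0.1, 0.5 or 1 M acetate. Keep the 0.8 mL, since less liquid lowers recovery. Other groups have had mixed results, so let your ELISA decide. Use the mildest buffer that returns two thirds, and run a gel for albumin, because you will lose some purity.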